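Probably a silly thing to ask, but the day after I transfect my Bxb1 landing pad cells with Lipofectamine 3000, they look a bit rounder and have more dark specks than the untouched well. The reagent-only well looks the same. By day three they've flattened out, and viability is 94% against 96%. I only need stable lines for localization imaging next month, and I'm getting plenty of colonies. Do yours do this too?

That's normal the day after Lipofectamine 3000. Your reagent-only well shows that it comes from the lipid rather than your construct or Bxb1. The rounding is mild, temporary stress, and the specks are probably lipid particles or vesicles in the cells.

With recovery by day three, essentially unchanged viability and plenty of colonies, I wouldn't change anything. The effect will be long gone by the time you image next month, so carry on expanding the lines and freeze a couple of early vials of each.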